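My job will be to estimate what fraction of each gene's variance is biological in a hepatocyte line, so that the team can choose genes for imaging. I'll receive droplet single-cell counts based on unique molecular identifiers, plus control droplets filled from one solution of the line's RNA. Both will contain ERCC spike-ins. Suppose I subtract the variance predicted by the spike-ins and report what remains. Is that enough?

I could subtract too much. In some droplet solution controls, ERCCs are noisier than genes, which approach Poisson counting noise given droplet totals. Labs' results are mixed, so I'll compare both in ours at matching abundance.

I need endogenous totals N_i for all n droplets, then each RNA's counts k_i, giving M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Poisson predicts V/M near 1. If control genes clearly overshoot, I'll fit their trend. If only ERCCs do, I'll discard them and report the cells' (V − M)/V as an upper estimate of the biological fraction.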